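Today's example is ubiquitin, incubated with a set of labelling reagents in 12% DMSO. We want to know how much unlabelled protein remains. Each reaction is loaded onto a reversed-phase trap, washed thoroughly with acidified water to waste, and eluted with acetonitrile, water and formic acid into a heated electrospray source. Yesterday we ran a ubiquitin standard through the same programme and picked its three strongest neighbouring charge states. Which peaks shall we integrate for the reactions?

You may remember that DMSO can upset such a choice. When roughly 5–15% is present in the solution being sprayed through a heated source, it can lower the charge of a small protein, even one unfolded by acid. The drop can reach two or three charges, however much its low volatility tempts you to predict supercharging. Laboratories differ on this, so in that situation you would check a control at the actual DMSO concentration.

Now follow the liquid in our experiment. The protein sticks to the trap, while the DMSO is washed to waste. What reaches the source is ubiquitin in the same eluent as yesterday's standard. The 12% describes the reaction tube, and it gives us no reason to move anything.

So we use yesterday's three charge states. Place each at m/z = M/z + 1.007, where M is the average mass of unlabelled ubiquitin. Integrate them over the elution peak, add the areas, and compare the total with the standard. Glance at one full spectrum, as you always would, and process the batch.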